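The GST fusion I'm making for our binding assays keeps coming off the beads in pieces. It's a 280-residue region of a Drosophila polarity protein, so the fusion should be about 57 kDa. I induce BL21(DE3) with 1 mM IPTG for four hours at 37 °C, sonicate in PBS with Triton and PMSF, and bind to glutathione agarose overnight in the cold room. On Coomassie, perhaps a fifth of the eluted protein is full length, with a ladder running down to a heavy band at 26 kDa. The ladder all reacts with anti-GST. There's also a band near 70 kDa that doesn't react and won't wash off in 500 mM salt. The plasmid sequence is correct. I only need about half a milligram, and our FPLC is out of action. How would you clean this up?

The ladder is most likely proteolysis, much of it inside the cells, leaving stable GST at 26 kDa. The 70 kDa band is probably the chaperone DnaK bound to poorly folded fusion. Neither needs an FPLC.

1. Grow 1 to 2 litres to an OD600 of 0.6, cool, and induce with 0.1 mM IPTG overnight at 18 °C.
2. Lyse on ice with a protease inhibitor cocktail, 1 mM EDTA and fresh PMSF, sonicating in short bursts.
3. Bind for only an hour at 4 °C.
4. Wash three times for ten minutes with EDTA-free buffer containing 5 mM ATP, 10 mM MgCl2 and 150 mM KCl. ATP releases DnaK where salt won't, and room temperature helps.
5. Elute the same day with 10 to 20 mM glutathione in 50 mM Tris, checking that the final pH is 8.

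Run an anti-GST blot comparing cells boiled directly in sample buffer with lysate and eluate. A ladder already present in the cells means degradation or incomplete translation during expression, so try Rosetta cells to cover rare codons. One that appears later points to handling.

If fragments persist, add a C-terminal His tag and follow glutathione with nickel beads, without EDTA, to select molecules with both ends intact. Failing that, trim predicted disordered ends.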